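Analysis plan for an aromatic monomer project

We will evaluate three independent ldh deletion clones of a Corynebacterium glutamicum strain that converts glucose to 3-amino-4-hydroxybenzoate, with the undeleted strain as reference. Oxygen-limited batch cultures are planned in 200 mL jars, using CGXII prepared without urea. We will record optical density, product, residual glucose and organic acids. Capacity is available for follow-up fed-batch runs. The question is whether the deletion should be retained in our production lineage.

Growth and production rank these strains in opposite orders in this medium. A Δldh strain grows to roughly half its parent's biomass, although the size of the gap is uncertain, and still gives about 1.7 times the titre. Urea improves its growth, for unknown reasons. No clone will therefore be excluded on growth alone.

First, we will extend the design so that every clone and the parent grow side by side, in replicate, with and without urea. Several doses will be compared because none is established as best. The supporting evidence covers one strain in a lysine-producing background, so these cultures will also test whether it applies to ours.

Second, all jars will hold 90 mL at 26 °C, 200 rpm and 0.5 vvm, with pH held at 7.0 by ammonia. A dissolved oxygen reading of zero will not be accepted as proof of equal oxygen supply.

Third, we will report each strain's change in biomass and titre with urea, together with replicate variation. Urea's own effect on production is not established, and the parent might benefit too. Product per biomass at a common time will serve only for shortlisting, alongside titre, because low biomass alone can inflate it.

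Fourth, if urea improves mutant growth without costing titre, both genotypes will receive it in fed-batch. Equal gains will be treated as a general medium improvement. If there is no response, we will look for another limit while keeping any slow clone with good titre.

Fifth, we will run the fed-batch comparison in one medium and calculate yield as product formed per glucose consumed. With urea, we expect the mutant's growth and glucose uptake to keep pace for about three days, and its final titre and yield to be about a third higher. Acids will be measured at both stages, because the mutant's low acid output in batch gives way to more acetate, and temporarily more succinate, than the parent's.

We will retain the deletion if it gives the better fed-batch titre and yield.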